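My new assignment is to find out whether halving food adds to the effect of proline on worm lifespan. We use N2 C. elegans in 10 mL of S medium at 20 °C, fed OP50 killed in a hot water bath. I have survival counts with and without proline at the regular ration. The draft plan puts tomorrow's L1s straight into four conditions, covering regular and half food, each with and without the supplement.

Those survival counts exist because the larvae first got enough nutrition to grow up, possibly only just enough. Heated OP50 can lack the generous margin of live cells, so tomorrow's half-fed larvae might stall as dauers and leave me no adult curves. I will give them all the regular ration, then wash and distribute them among the four conditions as young adults. Arrest at half food is not firmly established, so I can watch a spare half-ration flask for a week. I would restrict earlier only if nearly all of those worms mature.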